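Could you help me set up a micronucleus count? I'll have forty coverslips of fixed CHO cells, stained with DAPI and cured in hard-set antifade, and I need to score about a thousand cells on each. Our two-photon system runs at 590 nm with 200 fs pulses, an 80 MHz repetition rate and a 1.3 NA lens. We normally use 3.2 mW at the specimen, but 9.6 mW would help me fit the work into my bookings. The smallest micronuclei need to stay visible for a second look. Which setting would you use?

Most people would first cube the power ratio, predict 27-fold faster fading, and resign themselves to slow scans. That rule comes from other dyes. For fixed, mounted DAPI on a system like yours, tripling within 2.5–10.5 mW accelerates fading by a factor of about three to nine. Put nine in your exposure budget.

You will also need less time per field, so the useful question is how much stain survives once you have gathered a given number of photons. That needs measuring, particularly as reversible saturation trims the signal gain above about 7 mW.

Keep the forty coverslips for scoring and pick six fresh fields on an extra one. Photograph each briefly at 3.2 mW to get every nucleus's starting brightness. Then image three repeatedly at 3.2 mW and three at 9.6 mW until they measurably dim. Leave the gain alone throughout, having set it so that nothing clips at 9.6 mW.

Plot the remaining fraction of signal against summed background-subtracted counts divided by starting brightness, and inspect the nuclei and micronuclei for damage. A steeper drop or any damage at 9.6 mW means staying at 3.2 mW. If you see neither, score the whole set at 9.6 mW.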